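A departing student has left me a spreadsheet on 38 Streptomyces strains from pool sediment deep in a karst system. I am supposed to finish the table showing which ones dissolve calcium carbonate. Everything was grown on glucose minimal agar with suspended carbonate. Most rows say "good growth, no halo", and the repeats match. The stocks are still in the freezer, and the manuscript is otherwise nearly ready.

I can't call those rows negative yet, because every plate contained glucose. On minimal medium, sugar can stop cave Streptomyces from clearing carbonate even while they thrive, so matching repeats don't reassure me. Most of the dissolvers could be missing, though that isn't established for every cave. To find out, I'll revive all the strains and spot them on sugar-free minimal agar with 2 g/l CaCO₃, alongside matching plates with 5 g/l glucose and uninoculated controls. After four weeks at 28°C, only strains clearing neither get "no detectable dissolution on these media".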